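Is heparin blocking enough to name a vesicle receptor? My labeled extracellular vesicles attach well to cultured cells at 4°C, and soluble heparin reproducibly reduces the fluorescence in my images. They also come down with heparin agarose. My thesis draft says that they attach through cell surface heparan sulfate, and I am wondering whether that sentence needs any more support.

It does, because the opposite could be true. Heparin carries more sulfate than heparan sulfate (HS) and interacts with more proteins. Vesicles can bind it while being held off cells by native HS. For fibroblast vesicles on fibroblasts, losing HS from either partner can lift attachment to double or somewhat more.

The deciding experiment is enzymatic removal. Expose cells to heparinases I and III at 1.2 and 0.6 milliunits/mL for an hour at 37°C. In another arm, give vesicles half those doses overnight at room temperature, then repurify them and match counts. Prepare mocks for both, verify HS loss, and repeat your binding assay.

Above all, make sure you can measure a large increase. Pick imaging settings on digested material, with a linear response up to five times mock, or saturation may flatten the effect. Take the geometric mean of treated/mock ratios from independent repeats. Keep your sentence if binding drops, and describe a barrier if it climbs.

Reports conflict, and HS promotes uptake in several systems, so check before writing either conclusion.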